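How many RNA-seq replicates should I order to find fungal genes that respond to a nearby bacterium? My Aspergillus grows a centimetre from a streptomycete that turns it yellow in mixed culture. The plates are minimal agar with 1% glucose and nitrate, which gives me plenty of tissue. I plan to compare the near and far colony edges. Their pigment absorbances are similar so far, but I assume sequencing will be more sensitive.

Best answer: Your remark about plenty of tissue is the warning sign. Glucose and nitrate throughout the plate build a dense colony in which distant induction is scarcely visible, perhaps because individual cells get too little signal. You may be paying to compare two largely uninduced samples, and extra replicates would not strengthen the response.

Change the plates first. Make the surrounding agar with buffered salts and no carbon or nitrogen source. Punch two 15 mm holes, put your current medium in the fungal one and M79 agar in the bacterial one, and inoculate those. Try a few distances for about a week at 30°C. Harvest when the wispy growth facing the bacterium is yellow, the far edge is pale and a gap remains. If RNA is scarce, pool plates, because extra food would undo the thinning.

Sample matching fungus-only plates too, as starvation changes expression. The advantage of sparse growth has only been seen qualitatively in one pairing, so confirm your induced metabolites by LC-MS. Then use a small pilot to choose the replicate number.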